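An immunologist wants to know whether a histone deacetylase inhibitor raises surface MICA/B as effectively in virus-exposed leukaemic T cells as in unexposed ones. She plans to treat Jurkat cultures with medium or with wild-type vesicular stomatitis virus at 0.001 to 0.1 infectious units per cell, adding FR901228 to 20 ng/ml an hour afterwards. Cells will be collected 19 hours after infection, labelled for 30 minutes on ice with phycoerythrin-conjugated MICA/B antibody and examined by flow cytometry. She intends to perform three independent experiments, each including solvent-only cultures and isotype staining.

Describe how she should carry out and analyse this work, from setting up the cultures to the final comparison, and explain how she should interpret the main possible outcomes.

She should split one healthy, log-phase Jurkat culture into mock and virus groups at equal density, giving each either FR901228 or matched solvent after an hour. At 19 hours, cells should be washed cold, stained with antibody or isotype, and labelled with a viability dye and annexin V in calcium-containing buffer. Any fixation should follow staining.

The main concern is death, since both virus and drug promote apoptosis, and dying cells can lose surface proteins or bind antibody nonspecifically. To defeat the comparison, however, killing would have to leave few representative intact cells. These doses initially infect at most about a tenth of the culture, so most cells are infected later, if at all. Losses should be greatest at 0.1 units per cell, but enough nonapoptotic cells should remain across the series.

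FR901228 can also weaken interferon responses and assist viral spread. Jurkat cells are already very permissive, so this should shift the dose response modestly without invalidating it. Staining a parallel sample for viral antigen will show the fraction infected. The remaining steps are benign, as trace solvent is matched and half an hour on ice limits shedding and internalisation.

She should gate on viable, annexin-negative singlets, subtract the isotype median fluorescence, and calculate induction as drug minus solvent at each virus dose. Each increment is then compared with the mock increment from the same experiment, avoiding fold changes over a near-zero baseline.

The design will answer her question. Reduced induction, the likeliest outcome given viral host shutoff, means that exposure impairs the response in living cells, although it does not identify a MICA/B-specific mechanism. Similar induction means that the response is preserved, provided infection was substantial, while greater induction suggests cooperation. A decrease seen only in largely dead cultures should not be read as regulation.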